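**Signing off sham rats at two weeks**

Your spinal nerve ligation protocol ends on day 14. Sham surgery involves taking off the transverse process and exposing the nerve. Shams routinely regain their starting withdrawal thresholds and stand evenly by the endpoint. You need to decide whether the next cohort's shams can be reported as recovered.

**Risk:** The operated-side paw may still overreact to painful forces. Neither stance nor near-threshold testing measures this hyperalgesia. Evidence is sparse and laboratories report mixed results, so test for it under your conditions.

**Check:**

1. Include age-matched naive rats, testing both hind paws preoperatively and at endpoint.
2. Continue well past threshold, applying filaments from about 0.008 to 100 g five times each, at least five seconds apart.
3. Grade no response as 0, contraction alone as 1, withdrawal as 2, moving away as 3, and licking or biting as 4.
4. Integrate max(mean grade − 1.2, 0) from the paw's preoperative threshold (mean grade 1.2) to the strongest force, keeping limits and scale unchanged.
5. Subtract preoperative from endpoint area. Set negatives to zero, but review signed values too.
6. Compare shams with naive rats, confirming that ligated paws score high and opposite paws show no excess.

**Action:** Report recovery only if the sham-naive confidence interval rules out a meaningful excess, given naive retest variability. Otherwise, label shams surgical controls or consider four weeks. Always collect naive tissue.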